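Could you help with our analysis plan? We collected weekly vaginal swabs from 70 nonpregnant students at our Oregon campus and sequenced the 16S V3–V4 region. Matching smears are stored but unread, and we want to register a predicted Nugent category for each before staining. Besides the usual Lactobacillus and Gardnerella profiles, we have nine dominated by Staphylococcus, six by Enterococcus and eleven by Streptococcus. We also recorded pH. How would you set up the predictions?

Register 0–3 for your fifteen Staphylococcus and Enterococcus samples. Smears from those communities most often land there, even though four points for absent lactobacilli and zero for cocci would imply an intermediate result. Low Lactobacillus read fractions do not dependably translate into those points.

First, make the grouping reproducible. Reconcile your taxon names with VALENCIA and calculate θ = Σpq / (Σp² + Σq² − Σpq) between each sample's proportions, p, and each fixed centroid, q. Assign the most similar subtype, reviewing poor or ambiguous fits.

Second, predict by subtype. Use low for Lactobacillus-dominated types, IV-C2 (Enterococcus) and IV-C4 (Staphylococcus), and high for Gardnerella-rich types. Keep IV-C1 (Streptococcus) separate and mark it as uncertain. Treat pH only as supporting information.

Third, specify boundaries of 0–3, 4–6 and 7–10, blind the readers, and tabulate their scores by subtype. Revisit disagreements with separate counts of rods and cocci.

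Report how many students contribute to each row, since your fifteen swabs could come from very few women. Existing evidence is also sparse, so avoid registering exact probabilities.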